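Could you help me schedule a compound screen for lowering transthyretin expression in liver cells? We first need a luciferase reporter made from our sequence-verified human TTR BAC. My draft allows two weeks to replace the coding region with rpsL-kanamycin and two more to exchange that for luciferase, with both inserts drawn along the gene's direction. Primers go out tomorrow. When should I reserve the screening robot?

Redraw the cassette opposite to TTR before tomorrow's order. Although it carries its own promoter and is eventually discarded, its direction affects whether the intermediate can be maintained in E. coli. At this locus, your current arrangement is known to fail, while the reversed one works, for unknown reasons. Keep the homology arms and exchange the primers' cassette-binding segments. Luciferase must still follow the gene. Hold off booking until a retransformed intermediate retains its expected digest and streptomycin sensitivity after regrowth, then add time for the exchange and cell validation.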